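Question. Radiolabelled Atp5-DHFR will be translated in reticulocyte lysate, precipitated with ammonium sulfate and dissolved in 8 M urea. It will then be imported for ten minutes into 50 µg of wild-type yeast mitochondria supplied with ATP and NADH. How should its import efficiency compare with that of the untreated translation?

Model answer. Denaturation disrupts a protein's associations along with its fold, and does harm when those associations were doing useful work. Thus it lowers import of fusions with the strong Su9 or Oxa1 presequences, probably by detaching cytosolic targeting factors.

The presequence here is that of Atp5, which is short and weak and probably gets little such help. Weakness alone wouldn't guarantee a gain, but this particular fusion is known to import better after the treatment.

Expect higher efficiency, and carry on as planned. Dilute the denatured precursor into prewarmed mitochondria, stop in ten volumes of ice-cold sorbitol buffer, and digest with proteinase K. Report protected mature signal over input, corrected for any methionines removed with the presequence.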